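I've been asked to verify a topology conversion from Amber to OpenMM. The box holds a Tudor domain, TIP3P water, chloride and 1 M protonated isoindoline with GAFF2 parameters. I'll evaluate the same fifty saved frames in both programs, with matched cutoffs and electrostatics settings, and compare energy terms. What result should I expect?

A concentrated aromatic solute may keep its own company, leaving less of it free than the recipe says. This one does: it π-stacks in spite of its charge. If I were measuring cage opening, I could underestimate it, and would want repulsive dummies at the ring centres.

But stacking misleads only when the answer depends on how probes distribute themselves. Here both programs receive identical coordinates, so every stack appears on both sides of the comparison.

A faithful conversion should give energies that agree within numerical tolerance, and a larger gap would point to the conversion or settings. I'll compare the frames as they stand, with no added atoms.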